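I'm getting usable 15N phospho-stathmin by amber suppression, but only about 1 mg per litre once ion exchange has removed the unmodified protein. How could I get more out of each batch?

If your host has RF1, as BL21 does, I'd try high-density expression first. Grow in rich medium to OD 3 to 4, resuspend in the same volume of well-buffered 15N medium with about 2 g/L labelled Celtone, and allow an hour's recovery before inducing. Use baffled flasks no more than a fifth full.

Pilot this at 50 mL, comparing 18 and 25°C and harvests at 6 and 20 hours by Phos-tag, since more protein can mean less phosphorylation. If most is unmodified, use a ΔserB host and reduce induction.

If truncation dominates, favour B95, which lacks RF1. In B95, though, dense, cool labelling can put mostly ordinary amino acids at the amber codon. Grow it directly in complete labelled medium, induce at OD 0.6 to 0.8 and compare 25, 30 and 37°C by Phos-tag, as sites may differ.

Stathmin tolerates heat, so ten minutes at 80°C before clarifying can replace a lossy column and inactivate most phosphatases, provided any fusion partner survives. Quantify at 205 nm, because stathmin barely absorbs at 280.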